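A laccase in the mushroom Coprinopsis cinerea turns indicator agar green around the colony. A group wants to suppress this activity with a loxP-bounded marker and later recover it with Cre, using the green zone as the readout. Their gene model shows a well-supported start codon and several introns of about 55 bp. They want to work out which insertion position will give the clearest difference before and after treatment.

These introns are tiny relative to what Cre leaves behind. Final length equals native length plus 34 bp plus cloning remnants, so 55 becomes at least 89, with a potential hairpin near intact splice signals. Since colour depends on expression as well as excision, recovery may be weak. Inserting about 7 bp before the start codon, without adding another, leaves every intron native while the cassette still separates promoter from gene. Prefer that site. The mechanism is unproven and labs' outcomes conflict, so check genotyped excisants' zones against wild type.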